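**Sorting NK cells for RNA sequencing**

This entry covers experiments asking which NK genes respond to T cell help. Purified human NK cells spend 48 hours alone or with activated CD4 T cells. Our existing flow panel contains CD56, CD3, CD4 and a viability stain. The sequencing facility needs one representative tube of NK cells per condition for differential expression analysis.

1. Verify NK purity, then label with CFSE and wash before adding T cells. The dye records which cells came from the NK preparation.
2. Dissociate the harvest with EDTA and pipetting, because attached T cells would contribute their RNA.
3. Sort live, single, CFSE-positive cells from every condition, checking that they express CD56.
4. Leave CD3 and CD4 out of the dump channel. Co-cultured NK cells can take on CD3 and stain weakly for CD4. Dumping them probably removes the very cells that received help, and no later analysis can recover their transcripts.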